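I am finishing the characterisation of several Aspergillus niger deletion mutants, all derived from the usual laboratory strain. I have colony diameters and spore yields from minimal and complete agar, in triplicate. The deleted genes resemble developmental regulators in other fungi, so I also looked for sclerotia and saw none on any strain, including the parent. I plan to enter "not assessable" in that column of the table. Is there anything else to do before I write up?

You can fill that column, but it needs its own plates. Routine media leave the parent's capacity hidden, making normal and defective strains look alike. Make malt extract agar with 10 mL Triton X-100 per litre (1% v/v), and spread roughly 25–100 conidia on each plate. After six days at 30°C, expect plentiful sclerotia at the parent's colony margins. Keep to malt extract, because the detergent does not induce them on your two media. Compare sclerotia per colony with the parent on the same batch, trusting a negative only if the parent produced them and the mutant grew well.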